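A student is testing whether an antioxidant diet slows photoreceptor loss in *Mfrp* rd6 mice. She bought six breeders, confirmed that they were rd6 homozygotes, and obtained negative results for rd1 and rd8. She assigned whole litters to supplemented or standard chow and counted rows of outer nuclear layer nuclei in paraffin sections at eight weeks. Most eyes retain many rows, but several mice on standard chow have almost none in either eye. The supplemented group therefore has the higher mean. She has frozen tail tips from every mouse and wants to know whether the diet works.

**Question 1. Why should she hold off comparing the means?**

Degeneration in rd6 is slow, so an almost empty layer at eight weeks suggests a second mutation. Purchased rd6 stock can carry *Pde6b* rd10, and rd6 mice homozygous for it lose the outer nuclear layer by about six weeks. Her rd1 assay examines exon 7 and cannot see rd10 in exon 13. Carrier parents show no detachment, yet about a quarter of their pups are homozygous. If those litters happened to receive standard chow, a useless diet could look protective.

**Question 2. How does she find out?**

She should amplify *Pde6b* exon 13 from every breeder and study mouse, then Sanger sequence c.1678C>T (p.R560C). On the coding strand, C alone is wild-type, overlapping C and T is a carrier, and T alone is a homozygote. If the depleted retinas belong to homozygotes, she should report those mice separately and reassess the diet in noncarriers, provided enough litters remain. Testing is essential, because the evidence comes from one colony and the allele's prevalence is unknown.

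If the severe cases remain unexplained, she should sequence whole genomes of affected and unaffected relatives at about 30-fold coverage. For an affected-by-unaffected cross with mixed offspring, she filters both recessively (affected homozygous, unaffected heterozygous) and dominantly (affected heterozygous, unaffected wild-type). She then prioritizes coding variants and confirms them in more mice.

**Question 3. How should she prepare a repeat experiment?**

She should pair only rd6 homozygotes shown to be wild-type for rd1, rd8 and rd10. Carriers can be replaced, or crossed to noncarriers to obtain clean offspring. She should archive DNA and test every import. Finally, she should examine the first litters by optical coherence tomography at four and six weeks. Detachment or severe thinning in a subset can expose mutations her panel omits. Later generations need watching too, since recessive alleles stay hidden until carriers meet.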